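Handout: What a filter leaves out

A metabolite analyst who sees nearly every expected main ion naturally assumes that peak detection is working. Yet on some instruments the default intensity filter removes the fainter companion ions. Software needs these to infer a compound's mass, so identification fails while detection looks healthy.

Geneticists meet a similar difficulty with mobile DNA elements that carry neighbouring sequence to new locations. Requiring the carried piece to be long and to match just one place in the genome excludes real pieces that are tiny or repeated. In both fields, the rule describes the conspicuous cases, and its mistakes fall on the rest.

Exercise.

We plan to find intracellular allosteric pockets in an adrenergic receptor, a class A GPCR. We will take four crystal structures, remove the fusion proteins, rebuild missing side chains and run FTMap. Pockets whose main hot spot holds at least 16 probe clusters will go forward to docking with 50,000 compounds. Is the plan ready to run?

Solution.

One number here eliminates candidates before anything else can vouch for them. The cluster count corresponds to ion intensity or segment length, and allosteric pockets to the faint ions and short pieces. Your pocket may pass, but across GPCR structures about two in five real interior sites fall short, so a low count could wrongly make the intracellular face look barren.

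The plan needs changing. The threshold of 16 belongs to soluble proteins, whereas these pockets can bind potent ligands with 7 to 13 clusters, probably partly because other sites draw probes away. The analyst can simply turn the filter down, but no lower cluster cutoff has been validated. Instead, run FTMap and FTSite on all four structures, and retain pockets in either program's top three in any of them. Before dropping a pocket, add together hot spots within about 5 Å that share its cavity, and rerank it.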